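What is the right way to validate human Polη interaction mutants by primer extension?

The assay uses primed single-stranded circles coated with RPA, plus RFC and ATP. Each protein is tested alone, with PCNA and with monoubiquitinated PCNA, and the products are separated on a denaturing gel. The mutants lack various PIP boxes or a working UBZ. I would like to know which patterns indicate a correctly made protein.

The pattern people tend to get wrong belongs to the protein with no PIP boxes. It is inhibited by both clamps, even with an intact UBZ. A loaded ring seems to hinder access to the primer, and ubiquitin binding cannot compensate without a PIP box. Looking for a flat response or partial recovery will make you reject sound protein.

Compared with the same enzyme alone, expect the following responses.

| Motifs present | PCNA | Ub-PCNA |
|---|---|---|
| All | Up | Up further |
| All PIP boxes, no UBZ | Up | Same as PCNA |
| PIP1 or PIP3, and UBZ | Barely up | Up |
| PIP2 and UBZ | Down | Slightly up |
| UBZ only | Down | Down |

Quantify the share of primers beyond a set length, then divide by the no-clamp share. Assess catalysis from the no-clamp lane against a reference, and use wild type to verify loading. A flat triple mutant calls for loading and saturation checks, while a stimulated one suggests contamination or mislabelling.

These directions rest on limited gel evidence, so establish your own limits with verified replicates.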